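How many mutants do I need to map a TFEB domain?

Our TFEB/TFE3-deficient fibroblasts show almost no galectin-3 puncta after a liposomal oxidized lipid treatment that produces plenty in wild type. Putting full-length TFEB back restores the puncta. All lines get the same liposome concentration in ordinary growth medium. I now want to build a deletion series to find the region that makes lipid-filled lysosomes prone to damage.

Best answer: What stands out is that every line gets the same concentration, yet you have no measurement of lipid inside the cells. Fibroblasts missing both factors can take up less even when well fed. Your rescue may simply have restored entry, in which case the deletions would map a region needed for uptake. Other groups' experience is inconsistent, so test this before cloning.

Titrate the liposomes in wild-type, deficient and rescued cells, with extra high doses for the deficient line. Wash and measure the lipid by mass spectrometry at early and late times. Express it per milligram of protein and subtract vehicle content. Verify arrival in lysosomes by imaging, and add a short dextran pulse to assess fluid uptake.

Then score puncta at several matched loads, holding time constant and watching for vehicle toxicity. If all lines fall on one curve of puncta against load, delivery probably explains your phenotype. If deficient cells stay lower, build the series and calibrate each mutant likewise. If their loads never overlap, try another delivery route before ordering constructs.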